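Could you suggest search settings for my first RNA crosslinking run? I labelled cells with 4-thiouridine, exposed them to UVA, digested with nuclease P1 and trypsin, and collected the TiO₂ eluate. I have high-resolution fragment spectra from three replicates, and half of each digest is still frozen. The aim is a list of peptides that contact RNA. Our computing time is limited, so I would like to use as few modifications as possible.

Make room for +385.9916 Da, however much else you cut. This is one 4-thiouridine nucleotide that has lost H₂S and carries two phosphates. Search it alongside the monophosphate expected from P1, +306.0253 Da, allowing both to fragment. With the monophosphate alone, you could miss your biggest group of crosslinks.

Next, tally each form, since their ranking has not been widely tested.

Finally, treat some frozen digest with lambda phosphatase, which acts poorly on nucleotides. Ordinary phosphopeptides should dwindle while the diphosphate persists, placing its extra phosphate on the RNA remnant.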